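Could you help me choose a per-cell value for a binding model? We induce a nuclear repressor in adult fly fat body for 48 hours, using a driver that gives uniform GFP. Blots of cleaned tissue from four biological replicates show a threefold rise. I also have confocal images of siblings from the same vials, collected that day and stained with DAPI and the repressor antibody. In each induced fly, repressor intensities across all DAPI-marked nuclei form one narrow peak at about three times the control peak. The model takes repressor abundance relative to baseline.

Use three times baseline as your per-cell value.

A blot ratio becomes misleading when the extra protein is concentrated in a subset of cells, which can happen even with a driver that gives uniform GFP. Your images already answer that question. They detect the repressor itself under the conditions used for the blots, and selecting nuclei by DAPI means that negative cells would have been included. The population moved as one, so its average describes a typical cell and needs no correction.

I would proceed as follows.

1. Normalize each repressor band to its loading control, using exposures within the linear range.
2. Calculate the induced-to-control ratio for each biological replicate. Take the mean and confidence interval on the log scale, then convert back.
3. Run the model for a single population, with the repressor set to 1 for controls and to your measured ratio for induced cells.
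4. Repeat the run at both ends of the interval to show the uncertainty in predicted binding.

Put the intensity histogram beside the blot when you write this up.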